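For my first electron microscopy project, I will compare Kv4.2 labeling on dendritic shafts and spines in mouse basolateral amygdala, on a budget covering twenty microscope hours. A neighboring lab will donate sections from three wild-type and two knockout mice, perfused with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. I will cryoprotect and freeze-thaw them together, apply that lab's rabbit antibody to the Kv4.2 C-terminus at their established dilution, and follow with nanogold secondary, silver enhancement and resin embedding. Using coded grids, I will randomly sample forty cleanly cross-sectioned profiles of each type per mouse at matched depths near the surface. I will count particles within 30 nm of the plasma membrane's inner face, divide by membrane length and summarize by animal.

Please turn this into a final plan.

Five mice with eighty profiles each make 400 profiles, or three minutes apiece. That is tight but workable, since one field often holds several profiles and measurements can be made from saved images. Forty spines of 0.4 µm diameter provide about 50 µm of membrane per mouse, and forty shafts roughly twice that. At an illustrative one particle per micrometer, counting error on each animal's ratio is about 17%, so a twofold difference should be visible, while a subtle one will remain uncertain.

The 30 nm band suits an intracellular epitope, and curvature changes its area per unit length by only about 4% between these profiles. The knockouts reveal background in each compartment, while joint processing and matched depths limit differences in penetration and silver growth.

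The postsynaptic density is a larger concern. A 0.25 µm synapse occupies about a fifth of a spine's perimeter but little of a typical shaft's, and antibodies enter its dense matrix poorly before embedding. Dividing by the whole perimeter could therefore make spines look about 20% poorer in Kv4.2 even if the true densities were equal. The exact loss is uncertain, but it would recur in every wild-type animal, and the knockouts could not reveal it.

Keep the preparation, antibody dilution, coded grids and sampling as proposed, allowing about four microscope hours per mouse. When tracing the images, mark synaptic specializations on both spines and shafts, and exclude their length and particles from the main comparison. Report the result as extrasynaptic labeling density, showing paired shaft and spine values for each of the three wild-type mice beside the knockout values.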